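Why might a stronger setup give a weaker result? When transfer RNA is captured and digested on beads for mass spectrometry, beads beyond those needed can lower the signal, possibly because they impede digestion in the small volume.

Likewise, giving Cas9 several sites to nick breaks more DNA in frog egg extract, yet can prevent the repair under study from finishing, probably because the enzyme remains attached. Both overdo one step at the next one's expense.

**Exercise**

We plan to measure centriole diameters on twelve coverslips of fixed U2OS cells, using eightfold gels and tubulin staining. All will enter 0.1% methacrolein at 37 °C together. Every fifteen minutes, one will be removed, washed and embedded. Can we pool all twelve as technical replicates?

**Solution**

The queue lengthens a preparative reaction, and excess preparation can obstruct what follows. Like additional beads or nicks, though by different chemistry, additional anchoring reduces the output. Exposures run from fifteen minutes to three hours, so pooling would lower the mean diameter and inflate its spread.

This anchoring has an optimum of only 7–10 minutes. Centrioles end up about 15% smaller at twenty minutes and a third smaller at three hours, probably from overfixation. Stagger the starts so that each coverslip gets eight minutes, followed immediately by three five-minute PBS washes. Before pooling, check on about 20 end-on centrioles that expanded diameter divided by known native diameter matches the gel factor.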